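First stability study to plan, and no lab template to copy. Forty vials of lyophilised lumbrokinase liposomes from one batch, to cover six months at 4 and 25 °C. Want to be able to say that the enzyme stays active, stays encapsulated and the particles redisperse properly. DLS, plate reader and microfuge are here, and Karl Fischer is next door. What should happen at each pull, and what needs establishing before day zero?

I'd pull at one, three and six months, taking four vials per temperature: three to reconstitute and one unopened for Karl Fischer. That uses 24, leaving five for day zero, five for method development and six spares.

Before starting, fix the reconstitution volume, mixing and standing time. Establish a linear activity assay with a chromogenic plasmin substrate, and confirm that about 0.5% Triton X-100 lyses the liposomes without inhibiting the enzyme. Check that your microfuge actually pellets them, trying 16,000 × g for 30 minutes. Small liposomes often stay suspended, in which case use 300 kDa centrifugal filters after confirming that free enzyme passes through. Freeze single-use enzyme aliquots at −80 °C so you can distinguish assay drift from decay.

Write down your limits beforehand too. Reasonable starting points are at least 90% of initial activity, encapsulation within ten percentage points, size within 20%, PDI below 0.3 and moisture below 2 to 3%.

At day zero and each pull, let vials reach room temperature before opening, photograph the cakes and time redispersion. Then measure size, PDI, total activity after lysis and free activity after separation that same day, calculating encapsulation by difference.

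Randomise the vials and store them dark with temperature loggers. Add fibrin plates at the start and end to show that the enzyme still digests fibrin.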